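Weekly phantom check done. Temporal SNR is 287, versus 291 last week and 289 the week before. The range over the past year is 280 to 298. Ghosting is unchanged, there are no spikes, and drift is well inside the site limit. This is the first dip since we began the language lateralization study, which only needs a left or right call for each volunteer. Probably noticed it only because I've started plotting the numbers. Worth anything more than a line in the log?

No, a line in the log is enough. A temporal SNR of 287 is about 1.4% below last week and comfortably inside your yearly range, and ghosting, spikes and drift are all fine. This is ordinary weekly variation and won't affect a left or right language call.

You could write, "tSNR 287, within annual range of 280 to 298, other checks normal, no action." Adding that range to your new plot will make small dips easier to ignore. Repeat the phantom if a value falls below it or the numbers slide steadily for five or six weeks. Otherwise, carry on scanning.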